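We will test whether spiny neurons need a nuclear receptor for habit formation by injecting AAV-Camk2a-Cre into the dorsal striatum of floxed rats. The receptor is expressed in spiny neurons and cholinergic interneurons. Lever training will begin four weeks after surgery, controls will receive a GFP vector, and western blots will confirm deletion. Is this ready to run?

Review: The plan trusts a promoter to separate intermingled cell types, and verifies the result in bulk. A little unintended expression can cause permanent deletion, and a tissue average hides what happens to a small minority. Cholinergic cells are that minority here. Your blot could look much the same whether or not they lose the receptor, and their contribution to habits would be credited to spiny neurons.

In mice, the BAC Camk2a-iCre line recombines in about 80% of striatal cholinergic interneurons. That is only grounds for suspicion with a virus in rats, so run a pilot at your intended dose and interval. Include a Cre reporter, and measure the fraction of choline acetyltransferase (ChAT)-positive cells that it labels. Then score receptor staining in those cells against controls, counting ChAT density separately. If they lose the receptor, find a more selective deletion before training begins.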